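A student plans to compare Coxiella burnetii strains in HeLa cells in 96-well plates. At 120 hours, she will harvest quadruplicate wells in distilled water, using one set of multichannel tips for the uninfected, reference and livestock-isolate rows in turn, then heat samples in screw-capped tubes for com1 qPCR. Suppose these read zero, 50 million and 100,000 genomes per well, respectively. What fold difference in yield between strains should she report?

The same tips enter the livestock-isolate wells straight after the reference wells. Transferring just 0.2% of 50 million genomes would supply all 100,000. Assuming a harvest of roughly 100 μl, that is only 0.2 μl, which a used tip can easily retain. The uninfected zero offers no reassurance because that row is harvested first, and all four replicates share the same flaw.

She should therefore not report 500-fold as a measured difference. Carryover inflates the lower count, so the difference is at least about 500-fold and could be far greater. The isolate may not have grown at all. She should use fresh tips for every row and harvest an uninfected row last.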